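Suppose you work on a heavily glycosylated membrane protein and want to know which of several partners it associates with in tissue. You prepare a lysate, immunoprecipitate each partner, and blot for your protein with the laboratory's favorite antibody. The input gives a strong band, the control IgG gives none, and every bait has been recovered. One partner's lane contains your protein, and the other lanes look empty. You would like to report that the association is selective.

Ask yourselves which of those controls proves that you could see the protein bound to the other partners. None does, and neither would a knockout. The input is a mixture, and your antibody need only recognize part of it to give a band. With α2δ1, an internal antibody can reveal the NR2A-associated pool and miss those recovered with NR1 and NR2B. Something shared then looks selective.

So begin with well-separated epitopes, away from likely glycosylation sites. This matters more than anything else today. For α2δ1, make the α2 N terminus your main target and confirm with δ1. Other proteins may need other positions.

Next, divide each reduced eluate so that every antibody has its own blot, complete with input and IgG. A gradient gel and 0.2 µm PVDF will keep both α2, at 140–150 kDa, and δ1, roughly 17 kDa before sugars are added. Pick secondaries that avoid IgG chains at those positions. Photograph the whole lane, recording anything around 75 kDa separately as possible breakdown.

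Now score. If both new probes reproducibly exceed IgG, the partner is associated, whatever your old favorite says. To report no detectable association, you need good bait capture and every probe negative. Then divide the unsaturated internal signal by the N-terminal one. Does that ratio change between partners? Reload to equalize the N-terminal bands, and if the difference survives, suspect unequal recognition.

Are sugars responsible? Possibly, but the observations are few and the cause is unsettled. Test it by denaturing some precipitate, incubating with PNGase F for 18 hours at 37°C alongside a mock digest, and using both α2 antibodies. A drop to about 100 kDa tells you sugars were present. Only a recovered signal suggests they hid the epitope, so you need the additional antibodies either way.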